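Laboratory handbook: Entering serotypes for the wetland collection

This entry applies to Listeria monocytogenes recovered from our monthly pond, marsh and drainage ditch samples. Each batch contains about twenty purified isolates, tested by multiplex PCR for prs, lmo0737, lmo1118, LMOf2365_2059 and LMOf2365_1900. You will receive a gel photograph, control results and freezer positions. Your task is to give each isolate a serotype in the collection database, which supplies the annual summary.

1. **Log the bands in their own field.** Serotype and supporting method are entered separately, because strains can gain or lose these markers while their antigens stay the same.

2. **Hold every isolate showing only prs and LMOf2365_2059.** The key says 1/2b, 3b or 7. However, the 4b clone ST782 looks identical because it lacks LMOf2365_1900, as do 1/2a strains that have shed lmo0737 and picked up LMOf2365_2059. Both occur in surface water. Another PCR will not release the hold, since the genes really are as the gel shows.

3. **Also hold isolates combining prs, lmo0737 and LMOf2365_2059.** Pure cultures can give this profile, and those characterized were 1/2a. An additional LMOf2365_1900 band points to the 4b variant IVb-v1.

4. **Submit held isolates for genome sequencing.** Assign serotype from their neighbours among references of known serotype, using core-genome multilocus sequence typing (MLST). Record both lineage and clone, because lineage separates 1/2a (II) from 1/2b (I) but leaves ST782 alongside 1/2b. Never copy the automated PCR-serogroup call, which reads the same markers.

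5. **Use full serology as the alternative.** Request both panels on live cultures, since O antisera resolve 4b versus 1/2b and H antisera resolve 1/2a versus 1/2b.

6. **Screen when funds allow neither.** Use seven-locus MLST or further lineage-specific and 4b-specific targets. Extra markers can also move, so any held two-band isolate still unverified is entered as "PCR profile IIb, serotype unconfirmed."

7. **Let serology or core-genome assignment overrule the gel.** Inspect the region around a missing marker, because an assembly gap can mimic loss. Do not copy band patterns across a sequence type, as ST912 and ST1082, for example, vary internally.

8. **Calculate the error rate annually.** Divide reassigned isolates by independently checked 1/2b-profile isolates. The assay works for most common clones, but no general rate exists to tell us how often it fails in our wetlands.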